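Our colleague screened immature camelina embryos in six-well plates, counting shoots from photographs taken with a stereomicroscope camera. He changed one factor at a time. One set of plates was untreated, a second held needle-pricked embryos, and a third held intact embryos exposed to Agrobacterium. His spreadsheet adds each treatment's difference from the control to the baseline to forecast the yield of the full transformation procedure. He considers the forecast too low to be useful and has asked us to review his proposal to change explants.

In immature camelina embryos, the effect of inoculation can depend on whether the tissue has been wounded. Intact embryos barely respond, whereas pricked embryos can produce more than twice the shoots they would after pricking alone. None of his plates received both treatments, so neither the photographs nor the spreadsheet could reveal this. Even his pricked plates do not set an upper limit. He should run the combination before changing explants.

1. Excise mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination, and pre-culture them for three days.
2. Repeat the three groups, adding a pricked and inoculated group and a pricked, mock-inoculated group. Give each at least three separate plates of 20 embryos. Pricking plus real inoculation has first claim on material.
3. For wounded groups, prick the hypocotyl three to five times with a 0.3 mm needle just before inoculation.
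4. Immerse embryos in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone, omitting only the bacteria for the mock. Apply a 450 mbar vacuum for three minutes, release it slowly, wait twelve minutes, and blot.
5. Co-cultivate in darkness at 21°C for 48 hours.
6. Allow four weeks on shoot initiation medium, two on elongation medium, and four on rooting medium. Every group gets 150 mg/L Timentin and no hygromycin.
7. Count adventitious shoots per starting embryo, with plates as replicates. Check whether inoculation adds more shoots to pricked embryos than to intact ones.

His forecast should be the planned embryo number multiplied by the combined group's yield. About three shoots per embryo is a reasonable placeholder, subject to a recount during elongation.

Support for the stimulation is still slight, and it could arise from the bacteria or from the accompanying media and handling, which his mock group will help distinguish. He must estimate transgenic recovery under selection separately, without this multiplier.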